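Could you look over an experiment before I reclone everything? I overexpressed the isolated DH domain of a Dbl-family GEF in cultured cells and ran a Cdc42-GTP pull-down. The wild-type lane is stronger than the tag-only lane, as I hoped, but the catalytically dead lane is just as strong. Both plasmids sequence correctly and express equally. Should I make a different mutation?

Hold off on recloning, because another mutant could do the same thing. The DH domain is also where active non-muscle myosin II binds and suppresses these GEFs. Your fragment may occupy myosin and free the cell's own GEFs, which requires no catalysis.

First, calculate pulled-down over total Cdc42 and normalize both fragments to the tag. Using the mutant as baseline would erase their shared increase. Measure Rac1 too, with identical growth factor exposure and harvest times.

Next, immunoprecipitate the endogenous GEF through an epitope outside its DH domain and blot for myosin IIB. Displacement predicts less myosin per recovered GEF with either fragment. See also whether 50 µM blebbistatin for 30–60 minutes mimics the increase.

Finally, since active Cdc42 can itself break the complex, ask whether displacement survives dominant negative PAK1 and whether GEF depletion blunts activation. You may need several knockdowns.

Support for this mechanism is limited and reports are mixed, so let these checks decide whether it applies to your cells.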